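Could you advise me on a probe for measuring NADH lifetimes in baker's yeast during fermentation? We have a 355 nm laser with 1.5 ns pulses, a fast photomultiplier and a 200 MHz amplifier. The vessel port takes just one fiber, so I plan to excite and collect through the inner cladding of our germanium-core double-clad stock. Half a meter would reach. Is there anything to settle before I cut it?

Cut at least 1.6 m. Your fiber will fluoresce in the NADH band, where filters cannot help, but mostly in a brief flash from the launch end. Yeast emission trails that flash by 2nL/c, with n the group index and L the length. Half a meter gives only 5 ns, so they would merge and bias lifetimes low, whereas 1.6 m gives about 16 ns. Gate from the trough and calculate lifetimes from the second pulse alone. Experience is limited to one setup, so check that saline leaves your gate flat.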